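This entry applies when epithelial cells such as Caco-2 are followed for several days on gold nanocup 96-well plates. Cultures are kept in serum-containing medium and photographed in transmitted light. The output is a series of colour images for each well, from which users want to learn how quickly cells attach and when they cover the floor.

These images change as cell material alters the refractive index just above the gold. Loosely attached or scattered cells contribute little, so bare gold and light seeding waste signal.

1. Incubate wells, including blanks, with 50 µL of sterile 100 µg/mL polyethyleneimine (PEI) for two hours at 37°C. Its positive charge usually secures Caco-2 better than serum alone, collagen IV or poly-L-lysine.
2. Rinse twice with sterile water to remove toxic unbound polymer.
3. Take the baseline after equilibrating in warm experimental medium, since coating and medium both shift it.
4. Exchange for 100 µL of that medium carrying 20,000 cells. Half as many tends to read sparsely.
5. Capture frames every 15 minutes for 72 hours, the approximate time to plateau.
6. Pick the most sensitive channel using sucrose standards, then subtract mean cell-free background to isolate cell area and amplitude.
7. Verify flat blanks and full coverage. Coverage does not establish tight junctions.

Other labs report mixed outcomes, so compare coatings and titrate PEI and cell number before adopting these settings.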